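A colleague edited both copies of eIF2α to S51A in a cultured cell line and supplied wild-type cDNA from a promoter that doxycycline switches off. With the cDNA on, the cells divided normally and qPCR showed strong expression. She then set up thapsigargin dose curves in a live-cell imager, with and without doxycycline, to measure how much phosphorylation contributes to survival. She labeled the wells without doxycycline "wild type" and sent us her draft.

That label needs testing, because these cells may be partly deficient. Plentiful transcript can produce little protein, the mutant form still competes, and stress can demand more signaling than growth does. An impaired reference would shrink the apparent contribution of phosphorylation.

She should repeat the curves using a matched cDNA-carrying clone that retains an endogenous wild-type allele, also with and without doxycycline. Her rescued cells qualify as controls only if their stress signaling, injury, and survival match that clone's throughout the exposure. The concern rests on limited mouse evidence, so they may pass.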